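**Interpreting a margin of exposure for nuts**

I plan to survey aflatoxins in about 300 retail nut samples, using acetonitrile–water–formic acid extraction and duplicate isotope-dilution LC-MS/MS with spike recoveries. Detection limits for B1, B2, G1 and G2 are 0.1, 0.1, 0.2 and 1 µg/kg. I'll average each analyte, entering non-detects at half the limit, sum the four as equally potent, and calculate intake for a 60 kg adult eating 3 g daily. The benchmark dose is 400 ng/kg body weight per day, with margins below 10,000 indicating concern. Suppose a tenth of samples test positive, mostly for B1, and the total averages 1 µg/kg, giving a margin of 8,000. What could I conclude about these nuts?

The margin of 8,000 follows from an intake of 0.05 ng/kg per day, and it would reach 10,000 at a mean of 0.8 µg/kg. That is close enough to ask how much of your total was actually measured.

A sample with nothing detected is entered as 0.05 + 0.05 + 0.1 + 0.5 = 0.7 µg/kg, mostly because of the high G2 limit. Nine tenths of your samples get that value, and the positives get most of it too, so nearly 0.7 of your 1 µg/kg is substitution.

Setting non-detects to zero gives roughly 0.3 µg/kg and a margin near 25,000. Setting them to the full limit gives roughly 1.7 µg/kg and a margin near 4,800. The same measurements therefore fall on either side of your threshold. G2 is usually scarce when B1 is absent, so the half-limit total probably overstates exposure.

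Report both bounds, give B1 separately, and lower the G2 limit to about 0.1 µg/kg if possible. You can conclude that some nuts contain aflatoxin, but these data do not establish that average exposure is a health concern.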